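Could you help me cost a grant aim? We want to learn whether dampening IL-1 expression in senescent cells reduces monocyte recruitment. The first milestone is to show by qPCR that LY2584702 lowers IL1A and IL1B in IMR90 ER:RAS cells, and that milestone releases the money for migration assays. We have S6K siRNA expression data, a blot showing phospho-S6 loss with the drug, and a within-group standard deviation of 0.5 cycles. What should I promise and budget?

A quick budget built on your siRNA effect would promise too much and buy too few cultures. In this model, knocking down either kinase lowers cytokines while barely moving phospho-S6, whereas LY2584702 suppresses phospho-S6 and only nudges IL1A and IL1B. Assume provisionally a 20% drop, or 0.32 cycles. For 80% power on each of two genes, budget about 19(0.5/0.32)² + 2, or 48, independent cultures per group, against seven for a halving. If that is unaffordable, promise a confidence interval, and use knockdown to dampen IL-1 for the migration assays.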